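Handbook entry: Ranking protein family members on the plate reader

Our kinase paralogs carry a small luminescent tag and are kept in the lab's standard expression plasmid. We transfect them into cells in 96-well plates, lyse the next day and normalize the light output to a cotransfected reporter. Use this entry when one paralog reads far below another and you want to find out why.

1. Postpone mechanistic experiments. A shared plasmid can restrict one coding sequence far more than another, and reporter normalization cannot expose this.
2. Reclone both paralogs into a backbone with a different 5′ untranslated region, since that region may affect them unequally. Preserve tags and Kozak sequences to keep the inserts comparable.
3. Read all four constructs together and calculate weak/strong within each backbone, because both signals may rise.
4. Compare these ratios across repeats. A shift shows vector dependence, which can explain the entire gap. Persistence makes an intrinsic cause worth investigating.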